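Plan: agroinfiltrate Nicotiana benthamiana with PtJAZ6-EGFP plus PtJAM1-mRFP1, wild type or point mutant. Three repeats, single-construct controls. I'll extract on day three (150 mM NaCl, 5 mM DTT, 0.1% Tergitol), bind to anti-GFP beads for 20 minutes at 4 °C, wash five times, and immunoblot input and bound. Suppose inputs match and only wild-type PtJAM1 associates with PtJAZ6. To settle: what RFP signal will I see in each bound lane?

The beads capture PtJAZ6-EGFP, so RFP should reach the bound fraction only by riding on it. With matched inputs, a difference between lanes reflects retention.

Could 5 mM DTT damage the anti-GFP reagent enough to lose the bait? That would require substantial reduction of the disulfides that maintain its binding fold. These are buried, and 20 minutes at 4 °C without denaturant is mild exposure. Both samples also share the buffer, so capture should be adequate and comparable.

Physiological salt and 0.1% nonionic detergent generally preserve protein complexes, while five washes clear unbound material. mRFP1 is a coral-derived protein, distant enough from EGFP that the beads should not recognise it.

The expected result in all three repeats is a clear RFP band in the wild-type bound lane, at the mass of PtJAM1 plus roughly 26 kDa. The mutant bound lane will be blank or show only trace background, despite similar PtJAZ6-EGFP recovery. The single-construct bound lanes will likewise show essentially no RFP.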